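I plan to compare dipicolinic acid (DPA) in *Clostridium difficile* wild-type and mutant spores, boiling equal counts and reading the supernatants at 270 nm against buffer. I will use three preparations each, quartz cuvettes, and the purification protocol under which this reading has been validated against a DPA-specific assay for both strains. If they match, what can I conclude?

I would be assigning all the signal at one wavelength to one molecule. That fails when a neighbour contributes appreciably, as when blue-glowing insect cuticle gets counted as the elastic protein resilin. With spores, other absorbers can lift a mutant with hardly any DPA to the wild-type reading.

For that to happen here, absorbance would have to misrepresent DPA in one of my strains. The validation covers exactly that, for both strains, prepared as I will prepare them. I can run the usual assay, convert the readings with DPA standards, and divide by spore count. A match will support similar DPA content, within the spread of my three preparations.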